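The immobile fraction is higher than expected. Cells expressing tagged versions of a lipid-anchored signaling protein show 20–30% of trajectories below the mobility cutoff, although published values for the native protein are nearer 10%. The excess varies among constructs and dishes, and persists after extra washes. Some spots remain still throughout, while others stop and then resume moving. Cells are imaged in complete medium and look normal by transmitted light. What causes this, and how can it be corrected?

My best bet is two populations: fluorescent material stuck to the glass, which never moves, and real transient trapping of your protein, which stops and resumes. Adsorbed dye or debris would explain the variation among dishes and often survives washing.

Image untransfected cells, labeled identically, and cell-free areas. If still spots appear at a similar density, clean the coverslips with KOH or plasma, check the coating, and use phenol red-free imaging medium. For Halo or SNAP tags, lower the dye concentration or label before replating onto fresh glass.

If the excess appears only in expressing cells, suspect clustering from overexpression or the tag. Plot immobile fraction against expression per cell. If it rises, use less DNA or a weaker promoter. An anchor-only control with the same tag will reveal a sticky label, in which case change the dye or use a strictly monomeric tag.

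Serum may also cause real signaling-dependent stops, so compare with cells starved for a few hours.

Finally, match the published temperature, frame interval, minimum track length and cutoff, using fixed cells to define immobility. Report permanent and transient stops separately, as fractions of tracked time. If transient differences among constructs survive these controls, they are probably biological.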